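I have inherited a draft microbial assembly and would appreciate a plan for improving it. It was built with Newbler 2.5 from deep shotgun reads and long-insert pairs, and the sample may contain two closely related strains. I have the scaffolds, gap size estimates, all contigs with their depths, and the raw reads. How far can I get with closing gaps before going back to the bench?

A contig representing several copies of a repeat often ends in sequence belonging to only one locus. At the other loci it overlaps the flank and then diverges, so an end-to-end rule can reject most of its true bridges. Concatenation also fails, because Newbler overlaps can span hundreds of bases. Steps 2 and 4 therefore matter most.

1. Run BLASTN with each flank's gap-facing 1,000 bases against both strands of every contig. Start with E below 1e-10 and identity above 95% in the aligned segment. These values are not optimised, so examine borderline hits.
2. Accept properly oriented hits reaching into the gap even when the repeat's tip fails to align. Identify repeats using copy number ≈ contig depth / single-copy depth. No maximum tip length is established, so view the alignments and check whether the tip matches another gap's flank.
3. Continue searching from each added contig until the sides meet. Repeats may serve several gaps.
4. Align the path and trim disagreeing repeat tips in favour of the unique flank, or you will import DNA from elsewhere. Then build the consensus with each overlap included once.
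5. Where flanks join with or without an element, test the insertion first. Target-site duplications can produce false direct joins that mapping misses.
6. Check added length against the gap estimate. If it is one repeat short, join two copies with 50 Ns and seek correctly spaced spanning pairs, which show that a tandem exists somewhere. If it is too long, seek clipped reads supporting an empty site in one strain.
7. Retain similar alternatives with partial depth as separate variants. Assigning them to strains takes additional data.
8. Remap pairs, recheck joins below about fivefold depth, and polish repeat interiors using long-insert pairs anchored in unique sequence.

Unsequenced regions will remain open, and ribosomal operons and long arrays of short repeats will probably need PCR.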